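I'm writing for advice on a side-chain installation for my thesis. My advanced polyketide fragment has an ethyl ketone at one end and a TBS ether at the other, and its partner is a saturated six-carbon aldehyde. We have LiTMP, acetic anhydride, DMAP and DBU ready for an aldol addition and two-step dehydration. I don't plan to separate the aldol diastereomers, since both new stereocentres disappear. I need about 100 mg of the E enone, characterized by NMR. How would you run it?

Pooling the diastereomers is fine, but don't expect elimination to erase the history of the enolate. With ketones like yours, LiTMP and a saturated aldehyde, an enolate warmed only to −50 °C leads to excellent E selectivity. One taken above −30 °C leads to about a quarter Z. That figure comes from few examples, and nobody knows the reason. Neither chilling again nor adding more DBU is an established fix, so measure the internal temperature from the first drop of base.

Keep your TBS ether, as a remote acetate or carbonate would cause degradation in the aldol step. Cool the ketone in THF to −78 °C and add LiTMP (2 equivalents) dropwise. Give it 30 minutes there and 20 minutes at −50 °C. Return to −78 °C, add the aldehyde (1.5 equivalents) dropwise, and leave it for 2 hours. Quench with aqueous bicarbonate, run a column and combine the aldol fractions.

Next, treat them with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Quench with pH 7 buffer and purify. Leave the acetates stirring with DBU (35 equivalents) in THF overnight at room temperature, then quench with the same buffer and purify again. Budget for about 60% across the three steps at small scale.

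Before the main batch, do this on a little ketone alongside a twin whose only difference is an enolate warmed above −30 °C. Integrate E and Z in both crude enones, before a column can alter the ratio. If both are clean E, your substrate tolerates that range. If they are similarly mixed, look into the substrate and the elimination, and allow that even −50 °C may be too warm, since it isn't a proven optimum. If the warm twin has more Z, make the cold schedule a requirement for every batch.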